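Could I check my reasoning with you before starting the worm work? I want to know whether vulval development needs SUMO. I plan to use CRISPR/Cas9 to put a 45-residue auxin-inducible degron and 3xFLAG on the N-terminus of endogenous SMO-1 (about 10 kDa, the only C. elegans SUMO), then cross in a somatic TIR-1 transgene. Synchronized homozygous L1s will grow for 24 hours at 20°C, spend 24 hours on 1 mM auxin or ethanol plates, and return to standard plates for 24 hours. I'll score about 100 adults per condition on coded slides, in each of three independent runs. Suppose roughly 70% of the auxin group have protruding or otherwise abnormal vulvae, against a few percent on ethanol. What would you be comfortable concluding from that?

Let's draw the protein first. The degron and FLAG add roughly 8 kDa to a 10 kDa SUMO, so we might worry about crippling it. But the C-terminus used for conjugation stays free, and our ethanol worms carry the same tag and TIR-1 with only a few percent abnormal. The tag may sensitise them, but it can't by itself explain 70%. Auxin alone is also very unlikely to do that at 1 mM, which we can confirm in the tagged strain without TIR-1.

Now let's attach our SUMO to a substrate. The degron is covalently joined to another protein, so TIR-1 could send that protein to the proteasome too. Could we be scoring the loss of SUMO's targets instead of the loss of their modification? For that, we'd have to destroy much of some protein the vulva needs. Most targets have only a small fraction modified at once. Repeated conjugation could drain them over 24 hours, but auxin should also remove most free SUMO within the first few hours, sharply slowing that drain. Heavily modified targets remain vulnerable, and our ethanol control can't reveal this. Still, to reverse our answer, losing SUMO itself would have to be harmless, and ordinary smo-1 loss-of-function mutants have abnormal vulvae with no degron involved.

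On the timeline, we're treating from about late L2 to late L4, which covers vulval induction, the divisions and much of morphogenesis.

So we can comfortably conclude that depleting somatic SMO-1 from that window disrupts vulval development, supporting a requirement for SUMO. We can't say which tissue or step needs it, or that every defect reflects only a missing modification. Before making that finer claim, we'd look for the same defects after depleting UBA-2 or UBC-9, which blocks conjugation without attaching a degron to the targets.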